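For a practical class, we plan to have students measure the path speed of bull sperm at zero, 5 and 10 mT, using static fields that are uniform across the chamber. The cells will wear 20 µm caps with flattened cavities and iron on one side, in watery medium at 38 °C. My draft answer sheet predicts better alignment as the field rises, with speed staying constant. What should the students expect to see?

People usually worry that the magnet will tow the iron along, but a uniform field turns a cap without pulling it.

It is the turning force that your answer sheet overlooks. You assume that one can control the orientation of a living propeller and leave its performance untouched. Its motion depends on the loads and constraints it meets, however, so steadying one end can alter what the rest does. In your class the head is locked in the cap, and the field resists the cap's side-to-side rotation. Students who correctly find a higher speed would think that they had tracked badly, or had discovered magnetic pulling.

They should expect roughly 30 µm/s without the field and about 50 µm/s with it. The gain is around 1.6 times at 5 mT and only slightly more, around 1.7 times, at 10 mT. Beat frequency should stay near 17 Hz, so each beat takes the cell farther. The likely explanation is that restraining yaw changes the flagellar waveform, but present that as an inference. The figures also rest on little evidence, and your bull may differ.

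Rewrite the sheet accordingly, and have students record three seconds at about 500 frames per second at each setting. They should smooth positions over 0.1 seconds, then tabulate speed, frequency and distance per beat. Have them finish by following one swimmer while a partner switches the field on and off, which should make it speed up and slow down reversibly.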